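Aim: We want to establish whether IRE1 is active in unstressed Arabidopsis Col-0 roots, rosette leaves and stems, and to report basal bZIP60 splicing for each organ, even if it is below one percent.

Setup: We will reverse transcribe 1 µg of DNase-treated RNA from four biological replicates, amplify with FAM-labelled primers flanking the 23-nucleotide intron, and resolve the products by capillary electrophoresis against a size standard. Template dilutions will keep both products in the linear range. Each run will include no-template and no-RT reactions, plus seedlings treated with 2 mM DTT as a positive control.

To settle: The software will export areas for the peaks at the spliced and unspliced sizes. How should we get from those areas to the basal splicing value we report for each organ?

The natural calculation is the spliced area divided by the sum of the spliced and unspliced areas. Each product carries one FAM label, so we need no length correction, and for a strong DTT response that ratio should serve well. Below one percent, however, it matters whether everything at the spliced position really came from IRE1.

Several worries are already covered. DNase treatment and the no-RT reactions address genomic DNA, which would inflate the unspliced peak, and the no-template reactions should reveal carryover. Denaturing capillary electrophoresis separates the strands, so heteroduplexes should not trouble us, and 23 nucleotides is easy to resolve. The shorter product may amplify slightly better, but that would modestly scale a real signal without creating one.

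The harder problem is background produced by the unspliced transcript itself. The intron lies in a folded region with two similar stem loops, where reverse transcriptase could occasionally skip sequence and make a shortened cDNA. Minor PCR products or an uneven baseline ahead of a very large peak could also add area at the spliced size. We do not know that this happens here, but a few parts per thousand would be enough to mimic basal activity. Our blanks would miss it because they contain no bZIP60 cDNA, and dilution would not expose an artifact that scales with template. DTT shows us where the true product runs, but not what zero looks like.

We therefore need samples with plenty of unspliced transcript and essentially no splicing. Roots, leaves and stems from an ire1a ire1b double mutant would provide that, and we are fairly confident they are the most informative blank, since they also carry each organ's other RNAs.

We should grow that mutant alongside Col-0, confirm that it fails to splice after DTT, and process four replicates per organ identically. We will then calculate the spliced fraction for every sample and report the Col-0 mean minus the matching mutant mean, with a confidence interval and both raw values. Where Col-0 is not clearly above the mutant, we will report splicing as undetected with an upper limit, without calling IRE1 inactive.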